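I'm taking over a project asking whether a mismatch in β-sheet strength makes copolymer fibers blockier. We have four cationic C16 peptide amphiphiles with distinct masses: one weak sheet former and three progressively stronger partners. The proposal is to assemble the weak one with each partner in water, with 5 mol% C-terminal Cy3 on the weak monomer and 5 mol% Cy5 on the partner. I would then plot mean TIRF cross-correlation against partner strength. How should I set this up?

I should rank these pairs by CD and hydrogen/deuterium exchange on unlabeled samples, and use TIRF for coarse structure. In exactly this kind of fiber, putting Cy3 and Cy5 on the opposite monomers changes the mean correlation and its distribution, despite light labeling well away from the β-sheet segment. The proposed plot could confound sheet strength with label bias, however many fibers I traced.

Do I know why the swap matters? The dyes may perturb the two monomers' assembly unequally, but optical effects or variation between preparations could explain it too. I needn't settle that, because none of these would justify trusting one assignment.

First I'll mix unlabeled monomers before assembly, across a range of compositions at 40 µM total. Once they are fully assembled, I'll read CD near 220 nm and compare each mixture with the sum of the pure signals weighted by mole fraction. A clear deviation suggests mixing. An additive result fits segregation, including segments in shared fibers, provided the pure signals differ enough to be informative.

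Next I'll make equimolar co-assemblies and pure fibers at 4 mM, dilute them 100-fold into D2O, and make sure the fibers last. Mass spectrometry from minutes to days will give each monomer's fully deuterated fraction. If a pair's two curves move together relative to the pure fibers, that suggests mixing. If two pairs look segregated and my weak monomer is the fast exchanger, I'll infer less segregation in the pair that slows it more.

Should we still want the correlation plot, I'll image all three pairs in both assignments, with several independent preparations side by side. Preparation means that differ clearly more between assignments than among repeats would tell me that assignment matters. Averaging the two would help fully only if their biases were equal and opposite.

I'll compare sheet strength with the qualitative order from the unlabeled samples, and add images showing whether each pair shares fibers, sorts apart or forms large blocks.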